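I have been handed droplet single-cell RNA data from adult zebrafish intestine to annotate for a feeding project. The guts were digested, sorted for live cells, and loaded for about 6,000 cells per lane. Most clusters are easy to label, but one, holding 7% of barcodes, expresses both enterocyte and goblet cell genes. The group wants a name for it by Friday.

Before naming it, I need to exclude doublets. These cells are joined in the gut, and undigested neighbors can push estimated doublet rates to roughly 30%, even after sorting. The loading table counts only chance encounters, so it cannot help me. Within each sample, I'll average normalized expression for enterocytes and for goblet cells, then average those two profiles. If my cluster correlates with that mixture at 0.99 or above, beating either parent alone, I'll check for higher counts, concentrated DoubletFinder calls, and no distinctive markers. With all four findings, I'll label it putative doublets.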